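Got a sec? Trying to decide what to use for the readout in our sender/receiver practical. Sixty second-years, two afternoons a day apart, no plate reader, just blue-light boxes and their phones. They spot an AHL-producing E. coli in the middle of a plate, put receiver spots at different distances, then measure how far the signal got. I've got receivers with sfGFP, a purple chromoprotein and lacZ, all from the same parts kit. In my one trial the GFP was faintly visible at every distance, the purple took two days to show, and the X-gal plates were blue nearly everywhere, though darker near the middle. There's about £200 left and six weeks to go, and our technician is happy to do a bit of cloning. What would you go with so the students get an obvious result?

I'd go with lacZ and have your technician turn down its background. It already gives a gradient by eye, whereas purple misses your second afternoon and faint GFP is hard to photograph. The widespread blue is probably leaky expression, though AHL may also be reaching every spot.

1. This week, plate receivers with and without a sender. Blue without a sender means background, so also check that the host alone stays white on X-gal.
2. If the construct leaks, build two or three versions with weaker ribosome binding sites on luxR, starting with B0033, or move it to a low-copy backbone. Strongly expressed activator can switch on the reporter without AHL, so making less may clear the background, though the blue may not reach as far. Make a luxR knockout alongside: if that stays blue, weaken the lacZ ribosome binding site instead. Meanwhile, try X-gal at 20 and 40 µg/mL, mixed into the agar.
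3. If only the sender plates go blue, dilute the sender ten- and a hundredfold and spread the receivers out to 4 cm.
4. Pick the version that is white alone and blue over half the distance, then rehearse with the exact class timings by week four.

Give students a printed template for 2 µL spots at 5 mm steps, spiralling outwards, plus a no-sender plate per bench. Your budget should cover primers, sequencing and X-gal.

If lacZ stays too blue, use purple, with plates you set up two days earlier for measuring and photos of their own to follow.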